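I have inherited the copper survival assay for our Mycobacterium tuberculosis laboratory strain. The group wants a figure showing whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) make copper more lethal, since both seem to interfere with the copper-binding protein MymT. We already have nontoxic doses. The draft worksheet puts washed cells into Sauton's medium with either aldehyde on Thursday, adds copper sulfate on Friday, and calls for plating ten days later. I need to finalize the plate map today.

Both aldehydes go in on Thursday, and for methylglyoxal that could reverse the answer. It sensitizes when it arrives with copper. After pretreatment, I should expect more survivors than copper alone leaves. Moving everything to Friday would fail too, because pHBA sensitizes when given 24 hours ahead and seems to protect when given simultaneously. A common target does not imply common timing.

On Thursday, then, I will dispense 200 µL of declumped cells per well at OD580 0.08 and add 1.2 mM pHBA to its wells only. On Friday, I will add a copper series around 30 µM and give the methylglyoxal wells their freshly diluted dose at that moment. Each schedule needs untreated, copper-only and aldehyde-only wells of matching age.

After ten days at 37°C, I will plate undiluted through 10⁻⁶. My score at each copper dose is log10(combination / aldehyde only) − log10(copper only / untreated), with sensitization falling below zero. I want that sign to repeat independently.

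The protective effects lack supporting numbers, so before claiming either I would run the swapped timings myself. The legend must state each schedule.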